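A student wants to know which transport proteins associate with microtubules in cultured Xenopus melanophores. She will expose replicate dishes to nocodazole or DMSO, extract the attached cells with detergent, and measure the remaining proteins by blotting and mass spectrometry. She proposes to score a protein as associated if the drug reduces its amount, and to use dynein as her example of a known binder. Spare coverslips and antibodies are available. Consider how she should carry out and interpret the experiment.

**Question 1. Which parts of her proposal could mislead her?**

Both the scoring rule and the control assume that a binder must wash out once microtubules are gone. In human U2OS cells, however, nocodazole increases residual dynein, dynactin, BICD2 and LIS1 while tubulin decreases. Movement to the nuclear envelope is the likely explanation, with the contribution of other sites unsettled. The effect is known from one cell line and protocol, so it is something to check for in frog cells. She should not use dynein to prove microtubule loss or to correct loading.

**Question 2. How should she prepare and validate the samples?**

A reasonable starting point is to titrate nocodazole around 6 µM for one hour beside DMSO, allowing for a few surviving microtubules. She then extracts for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. After dissolving the residues in 8 M urea, she blots equal cell equivalents for tubulin, EML4 or MAP4, DYNC1LI1 and a histone loading control, using antibodies that recognise the frog proteins. Tubulin and EML4 or MAP4 should decrease. Unchanged tubulin calls for a new titration and a check of the extraction.

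**Question 3. How should she decide which proteins to keep?**

She ranks them by depletion and retains those that increase as well. She then images candidates in four conditions: DMSO and nocodazole, each with and without extraction. If the dynein subunit DYNC1LI1 increases or holds steady on her blot, she includes unchanged candidates. If it decreases, her screen detects dynein, though other proteins might still move. She accepts a protein that decreases with tubulin and is seen on microtubules, and rejects no suspected binder before seeing what retains it.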